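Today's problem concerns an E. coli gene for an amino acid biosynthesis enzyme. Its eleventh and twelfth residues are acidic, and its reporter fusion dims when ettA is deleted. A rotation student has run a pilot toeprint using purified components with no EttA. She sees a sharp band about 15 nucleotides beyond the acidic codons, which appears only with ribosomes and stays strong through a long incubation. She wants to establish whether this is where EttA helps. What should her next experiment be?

First ask whether the ribosomes she cares about can be seen. Reverse transcriptase reports a ribosome only if that ribosome is still sitting on the message. Early acidic residues can destabilise the complex, and then a true site of EttA action may be blank in the factor-free lane. That is when you bring in EttA-EQ2, which cannot hydrolyse ATP and can hold such ribosomes in place.

Now look at her pilot. She has a lasting, ribosome-dependent band with no factor present. Her stall is already visible, so she can skip the mutant and simply ask whether active EttA clears it.

Her first step is to purify active EttA. Second, she prepares the native template and a control in which the two acidic residues become their neutral counterparts, asparagine for aspartate and glutamine for glutamate. Third, she translates each with buffer or with 5 µM EttA, making four core reactions, and extends the primer as before.

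Fourth, she adds reference lanes for each template. Retapamulin or thiostrepton marks initiation, a reaction without ribosomes reveals stops caused by the RNA itself, and sequencing ladders give the positions. Fifth, she counts about 15–16 nucleotides upstream of the toeprint to assign the P-site codon.

She should read the two buffer lanes first. The band belongs to the motif only if the neutralised template loses it. Then she compares buffer with EttA on the native template. If the band clears, she has a stable stall that EttA rescues. If it persists, she has not shown rescue of this particular stall.

Finally, she changes the residues one at a time in her reporter and measures expression with and without ettA. This matters because the P site can land on an acidic codon or its neighbour, so the gel alone cannot tell her which residue is responsible.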